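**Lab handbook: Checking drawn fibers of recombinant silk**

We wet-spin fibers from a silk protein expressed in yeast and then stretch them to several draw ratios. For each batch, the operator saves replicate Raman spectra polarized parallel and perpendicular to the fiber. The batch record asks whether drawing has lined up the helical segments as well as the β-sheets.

Never complete this record from amide I alone. Axial α-helices and 3₁-helices overlap near 1658 cm⁻¹ with opposite polarization, so an aligned mixture can appear unoriented.

1. **Fit each pair of spectra jointly over 1150–1750 cm⁻¹.** Use Gaussian–Lorentzian peaks with shared positions, widths and shapes. Do not normalize the spectra separately, because their relative intensities carry the answer.

2. **Resolve amide I.** Include 1640 (coil), 1658 (helix), 1671 (β-sheet), 1684 and 1698 cm⁻¹ (turns) to separate helices from their neighbors.

3. **Fit the other helical bands.** Give amide III about six components, including 1266 and 1241 cm⁻¹, and fit 1416 cm⁻¹ with its adjacent peaks. This step matters most, because a mixture that cancels in amide I leaves amide III polarized.

4. **Calculate P = (I∥ − I⊥)/(I∥ + I⊥) from peak heights.** Overlapping peaks can trade intensity, so estimate uncertainty from replicates and about 15 refits. Perturb starting positions and widths by ±5 cm⁻¹ and heights by 10%. Confirm that the 1266 cm⁻¹ result survives changes to neighboring widths.

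5. **Inspect the controls to catch faulty fits.** Coil should be near zero. The β-sheet bands should have similar magnitudes, with a negative sign in amide I.

6. **Classify the batch.**
   - If helical amide I is near zero but 1266 and 1416 cm⁻¹ are clearly polarized, record oriented helices, probably of both types.
   - Assuming axial alignment, positive amide I with negative amide III indicates mainly α-helices. The reverse indicates mainly 3₁-helices.
   - Record "consistent with random" only if all helical bands are near zero with small uncertainties.
   - Mark anything else inconclusive, including polarization at 1241 cm⁻¹ alone, which β-sheets can cause.

7. **Limit the claim.** These spectra cannot separate helix proportions from degree of alignment. They also assume symmetry around the fiber and can miss some tilted arrangements. Evidence for cancellation is limited, so corroborate orientation by polarized infrared near 1265 cm⁻¹ and helix types by solid-state ¹³C NMR.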